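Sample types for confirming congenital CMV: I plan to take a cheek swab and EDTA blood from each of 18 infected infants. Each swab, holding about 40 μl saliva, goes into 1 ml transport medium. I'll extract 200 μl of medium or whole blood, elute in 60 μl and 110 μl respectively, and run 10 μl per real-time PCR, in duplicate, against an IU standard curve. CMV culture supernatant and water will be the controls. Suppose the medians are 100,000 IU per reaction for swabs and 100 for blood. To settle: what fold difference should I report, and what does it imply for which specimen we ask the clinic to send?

The two reactions represent quite different amounts of the infant's fluid. The swab's 40 μl becomes about 1,040 μl in medium, so you extract 7.7 μl of saliva, and one sixth of that, about 1.3 μl, reaches each PCR. For blood, 10/110 of 200 μl gives about 18 μl per PCR. Your medians therefore correspond to roughly 78 million IU/ml of saliva and 5,500 IU/ml of blood.

Could the larger blood elution volume explain the gap? It contributes only 1.8-fold, and the 26-fold dilution of saliva works in the opposite direction.

Losses along the way also matter. Whole blood retains both cellular and plasma CMV, but incomplete extraction or haem carryover could lower its reading, perhaps a few-fold. Virus left on the swab lowers the saliva reading instead. These losses, and the approximate saliva volume, blur the ratio but cannot plausibly erase four orders of magnitude.

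Finally, some CMV in the mouth can come from breast milk. That is unlikely to explain such high loads in infected infants, but it can give a weak false positive in a new patient.

Report roughly 14,000-fold more CMV DNA per ml of saliva than blood, stating the 40 μl assumption. The 1,000-fold figure applies per reaction and describes your practical detection advantage. Ask the clinic for cheek swabs, taken within 21 days of birth and at least an hour after breastfeeding, with urine to confirm positives. Blood sits much closer to the detection limit, so a negative would not exclude infection.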